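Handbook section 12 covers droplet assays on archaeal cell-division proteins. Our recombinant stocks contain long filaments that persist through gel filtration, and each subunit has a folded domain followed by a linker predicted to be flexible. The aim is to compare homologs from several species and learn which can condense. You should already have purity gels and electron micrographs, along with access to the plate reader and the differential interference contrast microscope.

1. Plan to test free subunits. Filaments can hold their linkers immobile and merely aggregate in PEG, so a direct screen may miss capable homologs.
2. Run a urea series for each homolog, measuring size by light scattering and folding by circular dichroism. Take the lowest level that disperses filaments and leaves the core intact, since any excess weakens condensation.
3. Treat the protein with urea before adding PEG or salt, and maintain the chosen level to prevent reassembly. For a 3 M target, mix one volume of protein in 4 M urea with two volumes of 2.5 M urea, 15% PEG 8000 and 150 mM NaCl, all buffered.
4. Include buffer-only, urea-only and PEG-plus-salt protein samples to separate the effects of the additives.
5. Measure turbidity at 350 nm at five minutes, but score by imaging at fifteen, because filaments also scatter.
6. Assay a polymerization-defective mutant without urea. Its droplets argue against an unfolding artifact.
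7. Drop this procedure for any homolog whose core unfolds first or whose condensation depends on assembly, because urea would remove what you need to study.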